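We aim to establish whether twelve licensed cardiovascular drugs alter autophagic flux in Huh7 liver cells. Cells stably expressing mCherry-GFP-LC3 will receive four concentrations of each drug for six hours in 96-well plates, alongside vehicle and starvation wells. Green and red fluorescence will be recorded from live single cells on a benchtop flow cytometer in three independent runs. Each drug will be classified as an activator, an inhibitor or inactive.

Score the loss of each fluorophore separately, and correct both against identically treated Huh7 cells expressing mCherry-GFP without LC3. By six hours, lysosomal breakdown can reduce mCherry nearly as much as acid reduces GFP. An effective drug could therefore appear inactive by GFP/mCherry.

First, divide every well's median by the vehicle median for the same plate, line and channel. Next, divide this fold change in the LC3 line by the matching fold change in the control line, giving R. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation.

Set cutoffs from vehicle variation across the three runs. Call a drug a candidate activator when formation exceeds its cutoff, and regard accompanying degradation as support for complete flux. Treat scores below the vehicle range as inhibition, and two scores within it as no detectable activity. Assess every concentration, since peak formation may bring no extra degradation.

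This behaviour has not been seen consistently across labs. Before dosing, verify that starvation lowers both signals in this line and that bafilomycin A1 largely blocks those losses, whereas brief proteasome inhibition does not.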